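It seems safe to a biochemist that a transcription factor belongs in the nucleus, and that finding Jun-D among isolated mitochondria means contamination. Some human cells, however, keep Jun-D in their mitochondria as well. A clean preparation can then fail the test, until it is judged with an unrelated nuclear marker such as histone H3.

More generally, a signal assigned to an intruder may belong to the material being inspected, if nobody has established that the material lacks it.

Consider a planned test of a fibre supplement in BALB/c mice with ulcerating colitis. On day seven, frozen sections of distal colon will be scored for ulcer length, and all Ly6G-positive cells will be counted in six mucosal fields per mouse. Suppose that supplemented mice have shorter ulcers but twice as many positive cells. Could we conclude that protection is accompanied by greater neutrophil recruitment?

This design also detects incomers by one molecule, assuming that the residents have none. Where residents do carry it, the signal rises with their abundance. Neutrophils are the counterpart of the nuclei, and the gut lining that of the mitochondria. Mice with shorter ulcers retain more lining, so they could yield more positive cells while actually having fewer neutrophils.

The conclusion is therefore unsupported. In the mouse, distal colonocytes themselves express Ly6G strongly, inflamed or not, although proximal epithelium shows little or none. Subtracting a healthy baseline cannot help, because the amount of epithelium differs between groups.

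Stain sections taken a fixed distance from the anus for neutrophil elastase, EpCAM and DNA. Set the epithelial cells aside, count the remaining elastase-positive cells, and inspect crypt abscesses manually. Since oedema inflates area, compare the groups as neutrophils per length of muscularis mucosae.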